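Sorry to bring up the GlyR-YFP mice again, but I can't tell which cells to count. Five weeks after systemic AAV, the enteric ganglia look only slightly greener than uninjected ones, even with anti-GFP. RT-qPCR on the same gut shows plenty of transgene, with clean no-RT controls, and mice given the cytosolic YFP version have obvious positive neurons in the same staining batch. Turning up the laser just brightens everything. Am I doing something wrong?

Probably not. The likeliest explanation is that there is too little GlyR-YFP in each cell to see. Cytosolic YFP accumulates throughout the soma, while a receptor is spread thinly over membranes and turned over. Your controls show that the staining works and the transgene is transcribed, and more laser just raises the gut's autofluorescence along with the signal. I wouldn't count from these images.

Instead, use RNAscope or HCR against YFP, with HuC/D staining or a neuronal probe, on myenteric whole mounts or sections. An eGFP probe also detects YFP, but check the match if your tag is recoded. Run cytosolic YFP and uninjected gut alongside, plus an RNase control because probes can bind vector DNA. Set a cutoff for cytoplasmic dots from matching tissue given a negative-control probe, such as the mean plus two standard deviations, then score a few hundred neurons per mouse, blind and from the same gut segment. Report these as neurons containing the mRNA, which doesn't prove they have working receptor.

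This also tests the other possibility, that much of your qPCR signal comes from muscle or other non-neuronal cells. If neurons lack the RNA, the problem is delivery or promoter choice.

If you need to see protein, try anti-GFP with tyramide amplification in a far-red channel, where autofluorescence is lower, after quenching endogenous peroxidase. Should that fail, glycine-evoked currents compared with uninjected controls can show functional receptor, using ivermectin instead if yours is the engineered version. The cytosolic YFP mice offer only a rough estimate of transduction, even with matched capsid, promoter and dose.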